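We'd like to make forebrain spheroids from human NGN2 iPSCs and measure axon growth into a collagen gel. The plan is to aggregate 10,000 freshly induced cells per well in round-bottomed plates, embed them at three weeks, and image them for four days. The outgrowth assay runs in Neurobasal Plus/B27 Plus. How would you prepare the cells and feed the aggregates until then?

Your aggregates will form while the cells are still open to signals about where in the body they belong. During such a period, feeding is also a form of patterning, because cells respond to an active ingredient regardless of why the manufacturer included it.

It would be convenient to use your assay medium throughout. In flat cultures, however, young NGN2 neurons placed directly in Plus gain posterior gene expression and lose TBR1, even when already patterned as forebrain. Retinoids may be responsible, but that hasn't been established. For spheroids this is a suspicion, though a serious one: neurons from different regions follow different guidance cues, and vigorous outgrowth wouldn't tell you which you had made.

Keep Plus away from the newly induced cells. Pattern them as a monolayer for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Wash, then induce with doxycycline for two days. Aggregate in standard Neurobasal with retinoid-free B27, and move to Plus a week later.

To learn whether a week is enough in three dimensions, split your first batch among immediate Plus, delayed Plus and none. At two weeks, stain sections for FOXG1 and TBR1 and measure HOXA1 RNA. Go on to embedding if the delayed group resembles the unexposed group, with abundant forebrain markers and little HOXA1.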